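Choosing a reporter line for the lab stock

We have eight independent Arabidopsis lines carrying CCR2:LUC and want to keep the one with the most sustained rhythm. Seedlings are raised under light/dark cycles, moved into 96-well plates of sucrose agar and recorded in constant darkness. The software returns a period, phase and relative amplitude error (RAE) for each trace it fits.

People usually let loaded plates recover under light/dark cycles, but each extra cycle can increase damping and failed fits and delay phase by roughly an hour.

1. Entrain on growth plates, transfer late in the light period and record from that dusk, to limit deterioration.
2. Give every line equal time in the wells, or waiting could decide the ranking.
3. Report percent failures and rank by (sum of fitted RAEs + number of failures) / total seedlings, lowest first, because omitting failures flatters weak lines.

Evidence is limited, so check locally with age-matched seedlings given zero to three cycles.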